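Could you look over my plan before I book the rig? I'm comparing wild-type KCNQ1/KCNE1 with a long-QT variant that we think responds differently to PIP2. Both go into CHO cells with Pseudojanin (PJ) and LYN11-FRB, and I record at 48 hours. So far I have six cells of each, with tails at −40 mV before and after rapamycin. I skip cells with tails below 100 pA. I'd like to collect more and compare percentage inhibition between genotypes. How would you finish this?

First find out how much current each genotype loses before you add anything. PJ does not need rapamycin to be active. Alone it may cost you about half the wild-type current, and with the anchor nearly all. The more sensitive genotype could therefore show the smaller percentage response. Not every lab encounters this, so establish it in your own hands.

1. **Expand the groups.** For each genotype, prepare channel only, dead PJ with anchor, PJ with anchor, and PJ without anchor. Add the 5-phosphatase-only and 4-phosphatase-only versions, each with anchor, to distinguish PIP2 from PI4P effects.
2. **Drop the 100 pA cutoff.** It throws away the most inhibited cells. Choose by fluorescence, and start a fresh dataset.
3. **Record drug-free currents.** Take your voltage series two minutes after break-in, in 10–25 cells per group.
4. **Make the key comparison.** Divide end-of-pulse and peak tail currents by capacitance. At every voltage, compute basal inhibition = 1 − (mean test density / mean dead-PJ density), using each genotype's own dead control.
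5. **Examine the components.** Set dead PJ and unanchored PJ against channel-only cells. Then compare PJ with and without anchor to see what the anchor adds.
6. **Interpret rapamycin last.** Where baselines match, compare after/before ratios with dead controls followed for the same time. Where they are depressed, report that, and apply the percentage only to residual current.
7. **Adapt if little is left.** A voltage-sensitive phosphatase offers another route to acute depletion. Less PJ or shorter expression might also work, provided you repeat the baseline comparison.

To tell silent channels from absent ones, measure surface and total protein, with an export blocker as a positive control. Don't rely on a PIP2 reporter, which can stay at the membrane while current is suppressed. Finally, greater basal inhibition would suggest lower apparent PIP2 affinity, but would not measure it.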